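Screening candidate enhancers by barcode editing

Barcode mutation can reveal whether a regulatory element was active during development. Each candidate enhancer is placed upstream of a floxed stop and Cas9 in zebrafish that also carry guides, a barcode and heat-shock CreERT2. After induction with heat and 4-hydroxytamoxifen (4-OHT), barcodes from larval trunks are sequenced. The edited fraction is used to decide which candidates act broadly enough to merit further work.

An enhancer can register only in cells that have lost the stop cassette. A lone shock leaves most barcodes intact, probably because CreERT2 is available so briefly, and three distant shocks add little. A broadly active element can thus appear weak. Dense pulsing in continuous drug can raise editing roughly fourfold with no obvious rise in mortality.

Begin with a 35-minute shock at 37°C at 8 hours post-fertilization, followed by a night in 10 µM 4-OHT at 28.5°C. At 24 hours, distribute embryos one per PCR tube in 100 µl of the same solution. Program a thermocycler, with its lid unheated, for 16 repeats of 37°C for 25 minutes and 28.5°C for 45 minutes, changing the solution after the fourth. At about 48 hours, give a final four-hour drug bath in dishes, then wash.

The price is longer deletions, so retain small amplicons and state the unmappable share for every candidate. The schedule has only narrow support, from brain tissue. Before ranking enhancers in trunk, sequence once-shocked and no-drug controls and watch survival to day six.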